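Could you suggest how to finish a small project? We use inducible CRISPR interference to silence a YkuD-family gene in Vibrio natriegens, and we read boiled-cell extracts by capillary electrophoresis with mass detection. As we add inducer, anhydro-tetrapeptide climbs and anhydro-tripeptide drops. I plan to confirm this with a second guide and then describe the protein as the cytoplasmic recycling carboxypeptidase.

A second guide only confirms the gene. Your fragments come from the wall, so silencing a periplasmic L,D-transpeptidase, which generates tripeptide stems there, could give the same dose response.

Compare induced and uninduced cultures in three ways. Measure UDP-MurNAc-tetrapeptide, which should accumulate if cytoplasmic trimming fails. Digest sacculi with muramidase, since depleted 3-3 cross-links and tripeptide stems indicate a transpeptidase. Finally, repeat the knockdown without the importer AmpG, sampling cells and medium. A surviving shift suggests action before import. These expectations rest on limited evidence, so look for agreement among all three.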